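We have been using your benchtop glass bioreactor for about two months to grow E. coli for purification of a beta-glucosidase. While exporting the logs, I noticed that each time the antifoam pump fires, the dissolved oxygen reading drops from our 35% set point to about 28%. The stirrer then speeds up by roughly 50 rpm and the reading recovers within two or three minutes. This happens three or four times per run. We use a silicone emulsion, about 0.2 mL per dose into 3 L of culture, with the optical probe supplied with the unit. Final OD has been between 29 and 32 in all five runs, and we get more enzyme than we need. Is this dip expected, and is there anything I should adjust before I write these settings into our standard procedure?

Yes, the dip is expected, and you don't need to adjust anything. Silicone antifoam makes small bubbles merge into larger ones, which reduces the area available for oxygen transfer. The controller then raises the stirrer speed to compensate, just as your logs show.

A few minutes at 28% is comfortably above the level at which E. coli becomes oxygen limited, and your dose is modest, totaling less than 0.3 mL per liter over a run. Five runs finishing between OD 29 and 32 with ample enzyme are a good basis for a standard procedure.

When you write it up, record the antifoam product, any dilution and the dose alongside your airflow and stirrer limits, since other formulations can affect oxygen transfer differently. Include a reminder to mix the emulsion before priming the line, as it can separate on standing.

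I'd also attach a typical trace and add a note such as, "Dissolved oxygen normally falls to about 28% after each antifoam dose and recovers within three minutes as stirring increases by about 50 rpm. No action is required." That will save the next operator from wondering about the same thing.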